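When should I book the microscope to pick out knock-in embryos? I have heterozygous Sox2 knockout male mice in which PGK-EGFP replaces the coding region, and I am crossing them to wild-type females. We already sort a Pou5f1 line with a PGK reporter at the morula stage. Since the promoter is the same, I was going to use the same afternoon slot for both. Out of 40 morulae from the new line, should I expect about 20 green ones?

You should expect about 20 carriers, but few if any will be convincingly green that afternoon. Book a second slot at about embryonic day 4.5.

Sharing PGK does not guarantee sharing a schedule, because the cassette can become visible when its host gene turns on strongly. At Pou5f1 this happens around the 8-cell stage, which is why your morula sort works. At Sox2 it happens in the blastocyst. When looking up a host gene's timing, use strong transcription by the embryo itself and ignore maternal stores and trace expression.

Your visible fraction is p = t × d, where t is transmission probability and d is the fraction of carriers you can detect. Here t is 0.5 throughout, while d goes from near zero to near one. Sorting early would put nearly every carrier in the "wild-type" drop.

This pattern rests on qualitative evidence from two loci, and fluorophore brightness or maturation may contribute. On your first run, follow embryos individually beside wild-type ones, genotype them afterwards, and adopt the earliest stage that separates carriers cleanly.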